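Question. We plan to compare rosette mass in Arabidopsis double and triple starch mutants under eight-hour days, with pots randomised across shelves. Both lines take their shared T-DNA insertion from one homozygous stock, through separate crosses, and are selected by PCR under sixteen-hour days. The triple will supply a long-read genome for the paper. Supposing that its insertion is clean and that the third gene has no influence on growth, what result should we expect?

Model answer. Uneven lighting is the obvious concern, but randomising the pots keeps it from systematically favouring either line.

The weaker point is that one branch of a family is being examined on behalf of another. A marker test sorts individuals only by what it detects, so a stock that passes as uniform may hold several versions of the surrounding chromosome. Each new founder can then fix a different one.

Here the crosses are the founding events, and PCR shows only that the insertion is present and the intact allele absent. We should expect equal masses only if the flanks also match. If the double carried a duplication that slowed growth in short days, it could pass selection looking healthy and then weigh less. We would overstate the knockout's effect, and might decide that losing the third gene rescues it.

Lines from one PCR-homozygous stock can differ by a large rearrangement right beside their shared insertion, probably because the stock was mixed, though how often is unknown. The triple's clean sequence therefore cannot validate the double. Obtain long reads from both, using the seed generation to be weighed, and assemble the locus separately. Plot depth over several hundred kilobases on each side, divided by the genome-wide median. Expect about 1 without a duplication, 1.5 for a heterozygous one and 2 for a homozygous one.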